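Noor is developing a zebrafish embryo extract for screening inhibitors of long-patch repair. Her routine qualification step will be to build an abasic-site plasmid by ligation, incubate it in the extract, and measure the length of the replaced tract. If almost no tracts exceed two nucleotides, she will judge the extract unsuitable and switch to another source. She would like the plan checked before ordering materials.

This rule could reject a usable extract. Noor's ligated plasmid will be relaxed, and in Xenopus egg extract relaxed substrates can conceal long patches that appear with negative supercoiling. Zebrafish extract might respond strongly, or only slightly, as HEK293 extract can.

She should qualify it with both forms, made from one ligation. One half gets gyrase, using 0.5 µl of Supercoil-It HS per 150 µg of plasmid at roughly 1.5 µg/µl, in 1× buffer for three hours at 37°C. The other gets buffer alone. After phenol-chloroform extraction and precipitation, a chloroquine gel should confirm each topology.

Replicate reactions can start at 150 nM plasmid and 1.5 µg/µl protein for about an hour. She must match those concentrations between forms and confirm full repair.

If the distributions are indistinguishable within replicate scatter, she can apply her rule using relaxed DNA for this lesion and sequence. If supercoiling brings out substantial long-patch repair, she should record both distributions, keep the extract, and screen on the supercoiled substrate.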